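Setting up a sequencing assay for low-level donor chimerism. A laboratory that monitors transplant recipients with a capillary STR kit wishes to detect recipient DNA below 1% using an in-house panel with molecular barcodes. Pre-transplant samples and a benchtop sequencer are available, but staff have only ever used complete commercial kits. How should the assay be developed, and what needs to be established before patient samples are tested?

I'd target 30 to 50 common SNPs or microhaplotypes, because STR stutter partly survives barcode consensus. Given your staff's experience, use a vendor's custom UMI chemistry and software. If in-house design is optional, Devyser's NGS chimerism kit is easier to implement. If you keep STRs, compare barcoding polymerases on unmixed DNA, starting with Phusion Hot Start II, since early slippage carries into the consensus and even similar proofreading enzymes can differ about twofold in stutter.

Genotype donor and pre-transplant DNA to select informative markers. Start with 60 to 100 ng, giving roughly 10 to 15 recipient cell equivalents at 0.1% before losses. Aim for 5 to 10 reads per barcode family and combine results across markers.

Before testing patients, set acceptance criteria and establish limits of blank, detection and quantification using unmixed DNAs and replicate mixtures from 0.05 to 50%. Demonstrate linearity, precision, STR concordance and enough informative markers in related pairs. Lock the pipeline and join proficiency testing. Use unique dual indexes and prepare pre-transplant samples separately, since carryover mimics relapse.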